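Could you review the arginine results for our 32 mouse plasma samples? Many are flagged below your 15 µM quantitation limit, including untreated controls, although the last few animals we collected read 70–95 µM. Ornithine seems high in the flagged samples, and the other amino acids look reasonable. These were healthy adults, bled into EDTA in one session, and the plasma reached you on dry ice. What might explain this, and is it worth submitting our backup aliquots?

The pattern most likely reflects arginase converting arginine to ornithine after collection. Your last few animals read much closer to normal for healthy mice, so I suspect the earlier tubes waited longer before being spun or frozen together. Did they sit until the session ended? A couple of hours as whole blood can remove most of the arginine, even on ice in EDTA after a clean draw. Hemolysis or liver injury during bleeding can add arginase, but an instrument or shipping problem would be unlikely to follow collection order.

To check, plot arginine, ornithine and their sum against that order. A fairly steady sum, with arginine rising toward the end, would strongly support this explanation.

I would not submit all the backups, because aliquots frozen at the same time will share the loss. Send four from flagged animals and two from the late ones, on dry ice, for extraction immediately on thawing. If arginine recovers, the loss occurred during later handling and the rest are worth running. Any backups separated and frozen sooner than the originals are also worth sending.

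Otherwise, treat arginine, ornithine and their ratios as unreliable, even in the late samples, and repeat the collection if they matter. Do not replace flagged values with zero or half the limit, or apply a correction factor, since losses are uneven. Their sum is a reasonable approximate measure, and the other amino acids are probably usable if they show no trend with order.

Next time, alternate treatment groups, spin each tube immediately at 2,000 × g and 4°C, and quick-freeze the plasma as you go. No safe holding time is established, so test any unavoidable delay first by splitting a few bleeds between immediate spinning and your longest hold.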